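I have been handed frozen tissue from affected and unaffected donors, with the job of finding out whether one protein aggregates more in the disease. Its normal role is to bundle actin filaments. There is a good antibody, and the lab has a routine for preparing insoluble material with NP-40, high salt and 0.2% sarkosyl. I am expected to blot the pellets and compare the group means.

What will actually be in those pellets? Actin survives such washes, so my protein will probably come down attached to it. That working pool could dwarf any aggregates. If disease depletes it, my band might halve even as aggregation rises.

So I need a harsher preparation, kept cold: 0.5% Triton lysis, 1.6 M sucrose washes, 16 hours in 1 M NaCl with DNase, another salt wash, and two washes in 0.5% sarkosyl. Merely adding sarkosyl to our routine may not be enough.

The pilot matters most. Actin must become undetectable while a known aggregate stays in the pellet. The aggregate control alone would tell me little, since the routine preparation could pass that test too. I will wash harder if actin lingers and back off if the aggregate vanishes.

Then I will blot homogenate, mild pellet and harsh pellet for every donor, judging aggregation from the last. Evidence for an outright reversal is limited to one protein, so having all three will let me see whether mine behaves that way.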